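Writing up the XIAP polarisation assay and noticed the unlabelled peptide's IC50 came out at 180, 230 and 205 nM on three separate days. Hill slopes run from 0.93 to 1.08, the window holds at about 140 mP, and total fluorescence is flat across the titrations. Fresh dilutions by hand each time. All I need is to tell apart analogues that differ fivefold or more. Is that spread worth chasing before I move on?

No, that spread isn't worth chasing. Your IC50s average 205 nM with a standard deviation of 25 nM, a CV of about 12%, which is good for fresh hand dilutions on separate days. The highest and lowest differ by less than 1.3-fold, so a fivefold difference between analogues will stand out clearly. Slopes near one, a steady window and flat total fluorescence all support a well-behaved assay.

Report it as 205 ± 25 nM (mean ± SD, three independent experiments), along with the protein and tracer concentrations, since the IC50 depends on both. Keep the peptide on each plate as a reference, accept runs within about twofold of that mean, and go ahead with the analogues.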